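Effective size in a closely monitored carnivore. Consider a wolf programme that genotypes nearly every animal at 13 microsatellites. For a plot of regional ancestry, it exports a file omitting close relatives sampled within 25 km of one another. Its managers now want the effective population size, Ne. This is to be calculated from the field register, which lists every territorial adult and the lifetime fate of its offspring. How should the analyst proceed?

Calculate demographic Ne directly from the complete register, using the ordinary formula for variation in reproductive success.

A 25 km kin filter causes trouble when Ne is inferred from sibling frequencies among the genotypes that survive it. In densely sampled wolves, widening that filter from 10 to 25 km lowers the estimate by roughly 40%, which is why such analyses remove kin only within about one home range. Here the filtered file supplies only the ancestry plot. The register loses no animals, and the calculation infers no sibships from that file.

The work has four steps.

First, choose the reporting date and count the territorial adults. This is N. Pups and other animals without a territory of their own do not enter the count.

Second, tabulate lifetime reproductive success for adults whose breeding lives are complete. Count an offspring as a success when it establishes a territory. Adults with no successful offspring enter the table as zeros.

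Third, calculate the mean of these counts, k, and their variance, V. The variance captures how unevenly parents contribute to the next generation. At a given mean, greater unevenness produces faster genetic drift and a smaller effective size.

Fourth, substitute the values into Ne = (kN − 1)/(k − 1 + V/k).

As an exercise, suppose that N is 90, k is 2 and V is 6. The numerator is 179 and the denominator is 4, so Ne is about 45. These 90 adults would lose diversity at about the same rate as an ideal population half as large.

The analyst should apply the formula to the register and give the managers the resulting Ne, together with N, k and V.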